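This guidance is for telling osteoid from mature bone in second harmonic generation (SHG) images of thin, undecalcified sections. Reading brightness as fibril content or maturity can rank the two backwards. In healing sheep lamellar bone, deep osteoid, the unmineralized layer against the mineralized surface, has only sparse fibrils, yet it can outshine the densely fibrillar bone beside it. This layer also carries the SHG signal past the mineral edge, so taking the SHG boundary as the mineralization front places the front too far out, by something like 8 µm.

Deep osteoid probably generates SHG because its collagen molecules are already ordered. Why it can outshine bone is unsettled. Mineral may attenuate the bone's signal, or the osteoid's collagen may differ in density, orientation or packing, either natively or after dehydration.

Before interpreting brightness, image a few sections by SHG and map their mineral by backscattered electron imaging or calcium mapping. Check whether SHG extends past the mineral edge, and measure the unsaturated, background-subtracted ratio of osteoid to bone intensity at matched lamellar orientation. Expect brighter osteoid in your material only if that ratio exceeds one.

If SHG extends past the mineral, the first thing to try is labeling regions from a registered mineral map, which does not depend on why their brightness differs. Use the same section, since consecutive sections differ in structure. One workable setup uses 4 µm sections with the resin removed, excitation at 910 nm and detection at 450–460 nm. X-ray fluorescence can supply alignment landmarks, with iron marking marrow and zinc marking mineralized bone. Avoid aligning outer tissue edges, because osteoid is invisible in high-energy backscatter images. Mineral content rises over roughly 10 µm at the boundary, so keep that transition out of intensity comparisons.

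One way to separate the osteoid layers is to rotate crossed polarizers. Deep osteoid shows birefringent bands continuous with the bone lamellae, whereas superficial osteoid is not birefringent. If fibril content matters, examine it by transmission electron microscopy.

These expectations apply to fixed, resin-processed sections of lamellar bone near healing defects in adult sheep. For other species and for fresh, thick, woven or uninjured bone, run the check before committing to mapping every section. If you plan to decalcify, map the mineral first.

SHG alone remains suitable for locating ordered collagen, and its edge marks the mineral edge where no osteoid or other unmineralized collagen covers the bone. By default, use SHG to find collagen, and check against mineral in the same section before calling a region mature bone.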